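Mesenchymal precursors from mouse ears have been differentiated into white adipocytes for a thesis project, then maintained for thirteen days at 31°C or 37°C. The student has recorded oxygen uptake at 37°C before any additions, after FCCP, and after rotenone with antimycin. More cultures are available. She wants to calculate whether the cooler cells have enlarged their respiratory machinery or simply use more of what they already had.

Each reading is mitochondrial respiration plus background, scaled by the amount of cells. Call the initial rate I, the FCCP peak F, and the rotenone/antimycin rate R. Then:

Basal respiration: B = (I − R)/DNA

Maximal respiration: M = (F − R)/DNA

Spare capacity: S = M − B

R must come from the same well, since it can be elevated in adapted cells at 31°C. DNA corrects for cell numbers drifting during culture.

Let Δ mean adapted minus control, so that ΔS = ΔM − ΔB. Expect adaptation to raise B about 2.5-fold at either assay temperature, making ΔB positive in both. ΔM behaves differently. It is positive at 31°C but can vanish at 37°C, where controls speed up and adapted cells seem to run near a ceiling whose cause is unknown. In that case ΔS = −ΔB. Cells with added machinery thus give exactly the result expected from cells that merely work harder, and the student's traces cannot separate the two.

The design follows from needing ΔM at 31°C too.

1. Measure both cultures at both temperatures. This is the step that resolves the ambiguity.
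2. Put the groups on one plate by culturing its cut halves apart and reuniting them. Replating onto adhesive-coated wells, inverted overnight, evens out numbers but risks dedifferentiation.
3. Equilibrate at the run temperature, without CO2, for about 90 minutes. Begin with 1 µM FCCP and titrate in each condition so that F is a true peak.
4. Calculate B, M and S, compare cultures within each assay temperature, and test the interaction of the two temperatures for each quantity. B/M nearing one in warmed cells suggests masking.
5. Seek independent support from mitochondrial DNA relative to nuclear DNA, ADP-stimulated respiration of isolated mitochondria, and respiratory complex subunits.

This behavior is documented in only one laboratory's mouse cultures, so she should take the size of any hidden gain from her own measurements.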